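Dear colleague,

A circadian biologist would naturally assume that reporter lines with similar rhythms have equivalent clocks. Yet adding the clock protein CRY1 slows mouse tissue less when its partner PER2 carries luciferase, possibly because the fusion changes their interaction.

Similarly, the human TRPM2 channel reaches the surface normally with three HA tags but barely responds to peroxide, probably because a nearby gating domain is disturbed. Both look sound until asked to respond.

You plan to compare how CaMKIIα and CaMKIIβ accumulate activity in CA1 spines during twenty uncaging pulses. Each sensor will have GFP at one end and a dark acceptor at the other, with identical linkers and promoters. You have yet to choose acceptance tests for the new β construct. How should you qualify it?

Brightness and baseline lifetime would tell you as little as the untreated rhythm or surface expression. Your tags could obstruct assembly, depriving subunits of the neighbours that phosphorylate them, and β would then seem a poorer integrator than it is.

This arrangement spares α holoenzymes but apparently disrupts β in lysate, so make oligomeric state your first test. Compare each sensor with its singly tagged isoform on Superose 6, watching for later fluorescent peaks. Cross-check by fluorescence correlation spectroscopy, expecting roughly 10 µm²/s for holoenzymes and 60 for a truncated monomer control. Then confirm that removing the autophosphorylation site speeds decay. If assembly is abnormal, rework the linkers and retest before reading biology into either amplitude or timing.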